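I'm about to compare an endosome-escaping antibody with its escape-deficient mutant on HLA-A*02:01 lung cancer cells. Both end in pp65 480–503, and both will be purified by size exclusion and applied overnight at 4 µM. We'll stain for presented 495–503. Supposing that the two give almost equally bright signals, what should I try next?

Most people would blame free peptide in the stocks, but your sizing column should remove that. I would ask instead whether the readout requires entry at all. When it doesn't, material on the cell's exterior is added to the apparent uptake. Marine chemists see this when selenite coating algal cells is extracted with their contents and reported as internal.

Both your antibodies can contribute such an exterior signal, making the mutant seem to deliver and burying any real advantage. They end at the epitope's C-terminal anchor, which lets them load surface MHC-I from the medium.

Try 3 hours at 4 °C, where staining would expose this route. Then remake both with 480–516. A native tail shuts off direct loading, provided you leave enough for processing afterwards: seven residues at minimum, and preferably 13–16. The rebuilt pair should both be negative in the cold, and only the escaping antibody should stain after 18 hours at 37 °C.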